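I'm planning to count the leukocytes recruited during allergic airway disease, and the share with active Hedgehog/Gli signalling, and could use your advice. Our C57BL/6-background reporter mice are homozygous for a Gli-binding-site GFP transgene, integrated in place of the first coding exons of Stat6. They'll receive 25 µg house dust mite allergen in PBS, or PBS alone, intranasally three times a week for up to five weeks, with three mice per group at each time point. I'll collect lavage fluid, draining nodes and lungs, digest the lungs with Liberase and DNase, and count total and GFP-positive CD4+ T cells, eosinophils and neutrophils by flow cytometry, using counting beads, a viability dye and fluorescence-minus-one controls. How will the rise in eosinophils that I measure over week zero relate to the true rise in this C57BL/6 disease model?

Suppose your PBS mice are clean, the bead counts are consistent and the gates are sharp, yet few eosinophils appear. What those controls cannot see is the genotype that every mouse shares. GFP expression or extra Gli binding sites are unlikely to alter recruitment much, but the insertion site matters greatly. Replacing the first coding exons of Stat6 on both alleles should make these mice STAT6-null.

STAT6 carries the IL-4 and IL-13 signals that support Th2 differentiation and induce the eotaxins that draw eosinophils into the airways. Some IL-5 production and recruitment can persist without it, especially with prolonged allergen exposure, but this is very unlikely to restore a normal response. Inflammation may instead lean towards neutrophils.

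Your measured eosinophil rise will therefore greatly underestimate the rise in normal C57BL/6 mice, and may be nearly absent in lavage fluid. The GFP-positive shares will also describe an altered disease. Use a reporter that leaves Stat6 intact, or try heterozygotes after checking that their eosinophilia matches that of wild-type littermates and that GFP remains detectable. Before committing to five weeks, you can confirm the defect by testing IL-4-induced STAT6 phosphorylation in splenocytes.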